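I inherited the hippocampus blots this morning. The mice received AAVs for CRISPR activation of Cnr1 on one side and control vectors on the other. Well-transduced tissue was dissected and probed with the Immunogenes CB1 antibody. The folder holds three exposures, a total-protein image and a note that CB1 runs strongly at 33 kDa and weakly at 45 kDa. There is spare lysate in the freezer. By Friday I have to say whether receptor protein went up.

My instinct is to box the strong band, but what says it responds? Even if it vanishes in a knockout, I only learn that it needs Cnr1. More transcript might leave it untouched.

That is actually the expectation with this antibody. In activated mouse neuron cultures, 33 kDa stays about level while 45 kDa gains two- to fivefold. In tissue I should anticipate something nearer a doubling. If the weak band starts at a fifth of the signal, doubling it lifts the total by just 20%, which I could easily dismiss as noise.

So I am committing to 45 kDa before measuring anything. I will dilute the spare lysate to establish each band's linear range, since saturation could also flatten the lower one. Then I will correct each band for loading, divide by its own control-side mean and plot both, named only by mass.

Other labs don't consistently see this split, so I need to verify it here. I will reblot with a second CB1 antibody and ask whether mRNA moved in the same direction.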